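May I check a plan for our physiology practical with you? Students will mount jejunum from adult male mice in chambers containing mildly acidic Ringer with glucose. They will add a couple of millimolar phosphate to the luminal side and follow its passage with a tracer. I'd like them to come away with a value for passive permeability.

Their value would come out too high. With a 2 mM gradient, this tissue moves more phosphate from lumen to serosa than the other way, the extra probably riding on a carrier. At 70 mM, diffusion dominates and the directions are about equal.

Have students clamp matched pieces to 0 mV and apply phosphate and tracer from opposite sides, calling flux mostly passive only when the rates agree. Build the practical around 70 mM, and have them calculate permeability by dividing flux per area by donor concentration.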